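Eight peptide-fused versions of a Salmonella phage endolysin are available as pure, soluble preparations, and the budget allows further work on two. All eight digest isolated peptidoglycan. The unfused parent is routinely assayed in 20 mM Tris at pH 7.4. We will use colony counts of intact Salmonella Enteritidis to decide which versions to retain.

The natural first choice is a single endpoint in the parent's salt-free buffer. We will not select on that basis, because a fusion may have different preferences from its parent. It can appear inert there while killing strongly in HEPES at identical pH or in Tris at pH 8.0. This behavior is not widely characterized, so we will test for it directly.

Every version will face about a million washed CFU/mL in four conditions, formed by crossing 20 mM Tris or HEPES with pH 7.4 or 8.0, set at 37°C. Neutralized samples will be counted at 0, 1, 3, 6 and 12 hours. Killing will equal the log10 count of the corresponding storage-buffer control minus the log10 treated count. Zero counts will take the detection limit, and dying controls will invalidate a condition.

We will rank only after completing the grid, titrating responders and confirming a tenfold reduction in three independent cultures. Versions that never respond will be reported as negative under these conditions. The two finalists will then need testing in their intended formulation.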